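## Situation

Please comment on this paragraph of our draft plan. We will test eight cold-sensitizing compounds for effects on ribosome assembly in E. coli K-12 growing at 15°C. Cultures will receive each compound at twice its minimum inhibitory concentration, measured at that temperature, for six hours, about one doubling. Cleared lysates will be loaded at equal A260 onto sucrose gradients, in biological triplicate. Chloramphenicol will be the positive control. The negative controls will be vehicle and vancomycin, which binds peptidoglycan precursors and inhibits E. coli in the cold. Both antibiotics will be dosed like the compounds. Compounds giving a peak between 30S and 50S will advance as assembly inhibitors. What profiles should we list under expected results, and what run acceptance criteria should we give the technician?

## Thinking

The natural expectation is that vehicle and vancomycin give normal profiles while chloramphenicol gives abnormal particles. Whether that holds depends on what happens to new subunits during the six hours.

At 15°C, assembly is already slow, and large-subunit maturation is known to be particularly cold-sensitive. Mature ribosomes made before dosing largely persist, while newly transcribed rRNA needs a balanced supply of proteins and assembly factors. Chloramphenicol disturbs that supply, so incomplete particles are likely, although they arise through inhibited translation.

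Vancomycin does not bind ribosomes, but at twice its MIC it subjects cells to envelope stress and growth inhibition for a whole normal generation. Subunits in progress may stall, and mature ones may begin to degrade. Both kinds of particle survive lysate clearing and can sediment between 30S and 50S. Rapid shutdown of rRNA synthesis might leave the trace clean, so a vancomycin peak is a substantial risk rather than a certainty. The same indirect route is open to all eight compounds.

Unequal potency is a lesser concern because MICs were measured in the cold. Equal A260 loading makes traces comparable, but cannot reveal where a particle came from, and triplicates would simply reproduce an indirect effect. Requiring a clean vancomycin trace could therefore make the technician discard valid runs containing the best evidence that the hit rule is nonspecific.

The expected results should list 30S, 50S and dominant 70S peaks for vehicle, possibly with a small precursor shoulder. Chloramphenicol should give additional or shifted subunit material. Vancomycin should be listed as either resembling vehicle or showing an intermediate peak, and relabelled as a comparator for nonspecific growth inhibition.

The technician should accept runs when vehicle peaks are resolved, chloramphenicol differs clearly from vehicle, and replicates agree, whatever vancomycin shows. Compounds should advance only as candidates, and only when their intermediate fraction of total ribosomal area reproducibly exceeds both vehicle and vancomycin. If vancomycin gives a peak, the comparison should be repeated after about one hour with pulse-labelled RNA, before secondary damage accumulates, and advancement decided on that result.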